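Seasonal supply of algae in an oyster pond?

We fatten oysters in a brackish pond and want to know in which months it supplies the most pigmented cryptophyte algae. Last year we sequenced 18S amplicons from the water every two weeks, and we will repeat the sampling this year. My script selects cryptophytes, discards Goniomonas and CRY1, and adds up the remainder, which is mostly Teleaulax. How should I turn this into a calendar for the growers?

Base the calendar on cells in which you can see a chloroplast. Cryptophytes without visible plastids can be abundant, and their sequences appear to receive the names of photosynthetic genera. Your script would keep them, so a month rich in colorless flagellates could pass for a month rich in algae.

1. Whenever you take water for DNA, put one portion in Lugol's solution. Fix a second with Lugol, formaldehyde and thiosulfate, draw it onto a 0.8 µm filter within 24 hours, and freeze the filter.
2. Settle the first portion, then count and measure the cryptophytes that have chloroplasts. For each taxon, multiply cells per milliliter by mean cell volume. Add the products to obtain biovolume.
3. Label separate pieces of the filter with the general cryptophyte probe CryptoB and a CRY1 probe, using CARD-FISH (fluorescence in situ hybridization with amplified signal). Verify the probes' specificity, and make sure known algae keep their chloroplast fluorescence through the procedure.
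4. Stain with DAPI and record whether each labeled cell has a fluorescent chloroplast. This observation supplies what the sequence names cannot.
5. Calculate pigmented cells per milliliter as (labeled cells with plastids ÷ all DAPI-stained eukaryotes) × eukaryotes per milliliter. Do likewise for colorless cells, and subtract CRY1 to see how many lie outside that lineage.
6. Draw the calendar from pigmented counts or biovolume, keeping any depths apart. Display reads and colorless cells on their own lines, and compare the peaks with chlorophyll-a or, better, the cryptophyte pigment alloxanthin.

Don't rescale last year's reads with a single factor, since the pigmented share shifts over time. Unless you saved cells, describe that year as covering both kinds of cryptophyte.

The evidence for this problem is limited, indirect and from fresh water, so your pond may differ. If a full season of counts shows few colorless cells beyond the groups you discard, your script may be adequate there.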